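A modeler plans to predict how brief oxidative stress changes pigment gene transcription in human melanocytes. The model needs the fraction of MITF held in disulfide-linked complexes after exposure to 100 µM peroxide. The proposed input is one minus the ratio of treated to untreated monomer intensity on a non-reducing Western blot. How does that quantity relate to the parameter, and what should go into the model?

Write monomer intensity as S = eM, where M is the amount of monomer and e is the efficiency of recovering and detecting it. The treated-to-untreated ratio is then R = (e₁/e₀)(M₁/M₀). Even if total MITF is constant and starts wholly monomeric, 1 − R equals the complexed fraction only when e₁ = e₀.

That equality cannot be assumed. In these cells the monomer band can almost disappear, while reduction after separation puts most detected MITF at or near monomer size. Reducing the lysate is no test, because it pools monomer and complexes before their sizes are recorded.

To test R, change the treatment of the protein only once its position is fixed. Load treated and untreated samples on each half of a non-reducing gel. After the run, soak one half in 500 mM DTT at 65 °C for 15 minutes, and the other likewise without DTT. Blot and image them together, avoiding saturation. If DTT increases R, monomer went undetected and 1 − R is invalid. If R remains low, examine the larger species and the well, but assign no fraction, since the soak may not have restored detection.

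The same ordering gives the diagonal gel, which identifies the species to model.

1. Expose cells to 100 mM N-ethylmaleimide for 5 minutes before lysis to block thiols.
2. Electrophorese 30 µg of unreduced protein at 60 V on a 4–12% gel.
3. Immerse the cut lane in 400 µL of 500 mM DTT for 15 minutes at 65 °C.
4. Mount it across another gel, add reducing buffer, run at 80 V and blot. Original monomer falls on the diagonal and released MITF below it.

Each spot still carries its own unknown e, possibly a low one for large complexes, and no independent measure has calibrated them. Use the spots to choose the model's species, and run the predictions across a wide range of complexed fractions.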